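Can blocking a calcium channel let more calcium in? In a neuron's dendrites it can. N-type channels activate potassium channels that end the voltage spike, so blocking them prolongs the spike and admits calcium by other routes, concealing their own contribution.

Sea urchin embryos offer another surprise. Smad6 selectively inhibits the developmental signal BMP at low doses, but a little more also suppresses responses to Nodal, probably through related machinery, and tissue identity changes far more widely. Both outcomes combine two disturbed processes.

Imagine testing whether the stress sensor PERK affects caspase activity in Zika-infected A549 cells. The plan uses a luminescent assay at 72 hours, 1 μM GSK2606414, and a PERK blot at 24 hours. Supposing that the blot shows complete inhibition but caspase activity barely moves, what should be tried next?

A lone blocker reports the net result of everything it touches, and opposing effects can cancel. The neighbouring sensor IRE1α could, like those potassium channels, mask the target's role and get PERK wrongly dismissed.

In this system the drug partly reduces IRE1α phosphorylation at 48 and 72 hours, though not 24, for reasons unknown. Unlike with Smad6, titration hasn't restored selectivity.

Next, blot phosphorylated and total IRE1α with PERK at all three times. Don't rely on ATF4 or spliced XBP1, which subside while the sensors stay phosphorylated. If both sensors are affected, repeat the caspase assay with PERK depletion or an unrelated inhibitor.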